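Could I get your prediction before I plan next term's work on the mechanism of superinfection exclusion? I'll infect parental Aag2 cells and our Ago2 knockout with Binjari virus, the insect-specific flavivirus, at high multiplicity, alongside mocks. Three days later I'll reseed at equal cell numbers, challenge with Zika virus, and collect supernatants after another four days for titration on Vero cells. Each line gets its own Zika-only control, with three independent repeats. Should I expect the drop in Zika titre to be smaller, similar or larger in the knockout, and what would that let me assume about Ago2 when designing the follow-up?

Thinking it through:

A smaller drop in the knockout would be expected if Binjari small interfering RNAs guided Ago2 against Zika. That requires closely matched sequence, however, and these viruses are too divergent for much cross targeting. Insect-specific flaviviruses can also exclude related viruses in C6/36 cells, whose Dicer-2 response is defective, so exclusion need not depend on this pathway.

Removing Ago2 also changes the first infection. Binjari gets three days to replicate with less restraint, so it may occupy more cells and more of their replication resources before Zika arrives. High multiplicity evens out initial exposure, but not subsequent viral load. Zika might benefit from the knockout too, although each line's Zika-only control largely accounts for that.

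Carryover of Binjari should not distort the titration, because it does not replicate in Vero cells. The persistent viruses commonly carried by Aag2 cells may rise without Ago2, but they are also present in the mocks. Cell damage is harder to dismiss. Equal reseeding corrects losses before challenge, yet heavily infected knockout cells could grow poorly or die over the next four days, lowering Zika yield in a way that resembles exclusion.

The prediction is therefore a larger drop in the knockout. Confidence is fairly high that exclusion will persist, but only moderate that it will strengthen, since nearly complete exclusion in parental cells would make the lines look similar. The experiment should go ahead with Binjari RNA measured at challenge and viable cells counted at harvest. A retained or larger drop in healthy cultures would justify assuming that Ago2 is not required for exclusion. It would not show that Ago2 is irrelevant, and the follow-up should treat it as a possible regulator of Binjari load, comparing lines at matched loads.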